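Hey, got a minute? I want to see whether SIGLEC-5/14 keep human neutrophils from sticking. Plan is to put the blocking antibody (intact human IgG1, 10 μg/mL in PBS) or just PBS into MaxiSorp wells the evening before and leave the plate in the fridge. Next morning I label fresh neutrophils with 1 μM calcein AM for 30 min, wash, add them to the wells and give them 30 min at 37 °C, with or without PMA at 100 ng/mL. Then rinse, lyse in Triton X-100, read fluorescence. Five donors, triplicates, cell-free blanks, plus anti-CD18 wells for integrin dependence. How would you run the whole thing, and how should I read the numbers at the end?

It would be tempting to read higher fluorescence in the antibody wells as SIGLEC-5/14 normally holding adhesion back, with the anti-CD18 wells confirming that integrins do the sticking.

The trouble is that a night in MaxiSorp will coat the plastic with your antibody. Immobilised human IgG1 acts like an immune complex, engaging neutrophil Fcγ receptors and driving spreading and CD18-dependent adhesion, whatever its specificity. It can also tether cells by their Siglecs and cluster those receptors. Meanwhile, the PBS wells are bare plastic, which neutrophils also stick to, so you'd be comparing two different surfaces. Anti-CD18 could reduce the signal either way, and PMA may just push everything towards the ceiling.

I'd coat every well with the same ligand, such as fibrinogen, then block and wash. Preincubate the labelled cells with the antibody in solution for about 15 minutes, ideally as a Fab or an Fc-silent version, alongside a matched control antibody. Add them in buffer containing calcium and magnesium, and keep your 30-minute incubation, PMA, anti-CD18 and readout. Subtract blanks, express fluorescence as a percentage of lysed input cells, average the triplicates and compare conditions within each of the five donors.

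In that version, extra CD18-dependent adhesion over the matched control would support SIGLEC-5/14 acting as a brake. With the antibody plated overnight, the numbers can't tell you that, so change the setup before using any donor blood.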